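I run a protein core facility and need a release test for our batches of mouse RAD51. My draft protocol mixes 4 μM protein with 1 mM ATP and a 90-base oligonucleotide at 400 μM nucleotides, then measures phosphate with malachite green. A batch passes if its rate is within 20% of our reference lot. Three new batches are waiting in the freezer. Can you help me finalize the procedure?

Settle the DNA concentration before the pass mark. Your draft uses 100 nucleotides per protomer. With human RAD51, hydrolysis crests near 3 and drops as DNA is added, so a good protein can resemble one with nearly twofold lower turnover. If your reference behaves similarly, a poor batch could pass. That behavior is known for human protein on long circular DNA, so establish whether your mouse protein and oligonucleotide share it.

Run the reference and each batch at 4 μM, with 1 mM ATP and 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides. Set the release condition at the reference's maximum, provisionally 12 μM. If the whole curve simply levels off, a plateau concentration is acceptable.

When a batch crests at higher DNA, remeasure its protein concentration and test its binding directly. A low crest in the usual position, unrescued by more DNA, points away from weak binding. Record absolute rates, including the DNA-free value, because high background distorts fold stimulation. Repeat the titration whenever the buffer or oligonucleotide changes.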